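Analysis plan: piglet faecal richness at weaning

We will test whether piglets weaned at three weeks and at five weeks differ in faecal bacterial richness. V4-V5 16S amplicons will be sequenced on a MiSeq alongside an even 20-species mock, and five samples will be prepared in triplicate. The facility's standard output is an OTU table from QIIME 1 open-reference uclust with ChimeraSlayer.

The pipeline will be validated on the mock before any final abundance threshold is chosen. The facility's workflow can yield upwards of a hundred OTUs from 20 species after mild filtering, and changing to de novo or closed-reference uclust does not remove the excess. We will not raise the threshold to reach 20, since stringent thresholds can eliminate true members.

The initial filter will exclude OTUs having at most two reads, then those contributing less than 0.005% of the dataset. Each mock species will be checked individually, because equal input need not give equal reads. A remaining severalfold excess will trigger inspection for chimeras and contaminants, and all libraries will be reprocessed with UPARSE, which usually leaves far fewer false OTUs.

An analyst unaware of weaning age will then apply 0.002%, 0.005% and 0.01% to the mock and triplicates. Losing a mock species, or a repeatable sequence other than a chimera, contaminant or error variant, will require a lower value. Weaning effects will be retested on rarefied counts.

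We will exceed 0.005% only if the additional losses are mainly sporadic and the weaning conclusion is unchanged.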